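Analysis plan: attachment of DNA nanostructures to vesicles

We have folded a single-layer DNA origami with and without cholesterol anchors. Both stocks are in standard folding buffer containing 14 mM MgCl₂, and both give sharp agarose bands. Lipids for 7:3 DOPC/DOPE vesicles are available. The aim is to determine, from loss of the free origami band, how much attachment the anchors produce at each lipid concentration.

Magnesium will be excluded from the sample, vesicles, gel and running buffer. It can link DNA to lipid headgroups, which would inflate the binding credited to cholesterol. Supplementing the incubation with NaCl would not settle this, since sodium disperses after loading and magnesium in the wells could renew adsorption.

1. We will transfer both stocks into 50 mM HEPES, 500 mM NaCl, pH 7.6, using prerinsed 100 kDa centrifugal filters. Each will receive five 400 µL washes at 1,500 × g for about two minutes per wash, because dilution alone can leave millimolar magnesium.
2. We will verify folding by electron or atomic force microscopy. If structures deteriorate, we will try more NaCl, then the least magnesium that preserves them, repeating the anchor-free control after each change.
3. Vesicles will be prepared in the exchange buffer.
4. We will incubate 3 nM anchored origami with 0, 10, 25, 50, 250 and 500 µM lipid, and anchor-free origami with 0 and 500 µM. Incubation will last one hour at room temperature, or longer if binding is still rising.
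5. A 1.5% agarose gel will be cast and run in 20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3, at about 65 V for 90 minutes in an ice-water bath.
6. We will report 1 − I/I₀, with I the free-band intensity and I₀ its value without lipid.
7. To estimate the artifact, we will repeat the anchor-free lanes with 10 mM MgCl₂ in the sample, gel and running buffer.

Support for this approach is qualitative, and findings differ among laboratories. We will therefore accept the data only if anchor-free origami is unshifted at 500 µM lipid and anchored origami forms a defined, progressively shifting band. Conclusions will cover membrane association only, since insertion requires dye influx or current recordings.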